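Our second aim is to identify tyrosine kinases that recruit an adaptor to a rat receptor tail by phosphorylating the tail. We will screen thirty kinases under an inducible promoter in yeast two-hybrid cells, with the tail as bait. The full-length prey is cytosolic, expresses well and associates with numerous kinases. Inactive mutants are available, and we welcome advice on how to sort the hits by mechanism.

Sorting by inactive mutants in yeast would mean removing one step while watching only the final outcome. Wherever a bypass exists, that makes a real contribution look dispensable. A soil bacterium can still defend roots after losing the gene that starts antibiotic synthesis, probably because it obtains an intermediate from outside and finishes the job.

Your adaptor's affinity for kinases offers a possible bypass. An inactive kinase attached to both adaptor and tail could switch on the reporter, and you would class it as a scaffold even if it normally phosphorylates the tail too. The evidence for this is thin and comes from another protein pair, so treat it as a suspicion to test.

I suggest stating that growth with an inactive mutant does not exclude phosphorylation, and that such hits will remain unclassified until tested in mammalian cells. Take every reproducible, prey-dependent hit, and co-express the bait with active kinase, inactive kinase or empty vector at comparable levels. Quantify phosphorylation of immunoprecipitated bait against its total amount, and binding to immobilized adaptor against input. Advance a kinase when its active form exceeds both controls on both measures, and report negatives as "not detected".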